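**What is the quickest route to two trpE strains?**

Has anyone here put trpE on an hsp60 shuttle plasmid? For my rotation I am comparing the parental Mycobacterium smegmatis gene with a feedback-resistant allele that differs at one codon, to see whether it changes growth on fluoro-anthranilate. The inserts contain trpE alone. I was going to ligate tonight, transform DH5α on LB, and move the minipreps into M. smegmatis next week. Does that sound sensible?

**Best answer:** Send most of the mutant ligation, desalted, straight into M. smegmatis by electroporation, and plate all the cells. Find positives with a vector/insert primer pair, then sequence PCR products spanning hsp60 and all of trpE.

DH5α might hand you the parental clone and no correct mutant, probably because it expresses the deregulated enzyme and suffers for it. Using LB and cloning trpE alone are not dependable safeguards. This rests on slim evidence from another mycobacterium, so try a spare microliter of both ligations in DH5α if you want to check.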